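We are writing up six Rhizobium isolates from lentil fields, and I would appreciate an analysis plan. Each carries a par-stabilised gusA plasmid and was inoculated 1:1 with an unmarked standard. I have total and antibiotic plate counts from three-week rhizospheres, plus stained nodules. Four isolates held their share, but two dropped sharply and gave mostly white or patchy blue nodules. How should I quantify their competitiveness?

Hold off on calling those two weak. Patchy nodules warn of plasmid loss, which occurs in some wild isolates despite par genes. Cells that lose it are scored as your standard, both on plates and in nodules.

1. Measure retention in all six. Grow each separately without antibiotic, both in broth for about 20 generations and on lentils for three weeks. Plate nonselectively and transfer at least 100 colonies to antibiotic agar. Stain the control nodules too.
2. Accept the existing counts wherever retention on plants is close to 100%.
3. For the others, identify sensitive colonies from mixed inoculations by strain-specific PCR or fingerprinting. Type the occupants of white nodules as well, since they could be either strain.
4. If you cannot type colonies, estimate the isolate's share as resistant count/(plant retention fraction × total count).
5. Report [p/(1−p)]/[p₀/(1−p₀)], where p is the corrected harvest share and p₀ the corrected inoculum share.

Repeat badly affected isolates with a chromosomal marker checked against the parent. Loss may explain only part of the drop, so a real disadvantage could remain.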